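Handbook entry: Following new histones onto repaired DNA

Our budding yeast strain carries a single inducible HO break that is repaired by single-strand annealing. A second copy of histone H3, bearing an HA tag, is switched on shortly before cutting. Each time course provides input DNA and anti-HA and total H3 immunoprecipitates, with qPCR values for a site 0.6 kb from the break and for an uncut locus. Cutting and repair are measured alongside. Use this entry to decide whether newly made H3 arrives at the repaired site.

When new histones are tracked by K56 acetylation, sirtuins appear to erase the signal before it builds up, so nicotinamide is needed. Here they are tracked by HA, which sirtuins cannot remove. Use the ordinary analysis without an inhibitor.

1. Divide HA IP/input by H3 IP/input, because histone occupancy changes during repair.
2. Compare each ratio with its value before cutting, to account for the starting signal.
3. Plot both loci, because tagged H3 also enters undamaged chromatin. A greater rise at the break as repair proceeds indicates local deposition.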